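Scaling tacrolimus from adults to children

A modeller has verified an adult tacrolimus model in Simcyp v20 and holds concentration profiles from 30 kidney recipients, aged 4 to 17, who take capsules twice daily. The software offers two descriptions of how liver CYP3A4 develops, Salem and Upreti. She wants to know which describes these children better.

Switching only the liver option is customary, but it changes two organs. Salem brings a maturing intestinal curve, while Upreti brings no intestinal ontogeny. Because the gut removes most absorbed tacrolimus, too little activity there can roughly double predicted AUC and discredit a reasonable liver function. Instead, enter the intestinal curve yourself, testing each liver function with maturing, flat and Upreti gut curves. Prefer predicted/observed ratios near one at every age. Upreti in both organs may fit best, but the evidence is limited and mixed, so check it against your own observations.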